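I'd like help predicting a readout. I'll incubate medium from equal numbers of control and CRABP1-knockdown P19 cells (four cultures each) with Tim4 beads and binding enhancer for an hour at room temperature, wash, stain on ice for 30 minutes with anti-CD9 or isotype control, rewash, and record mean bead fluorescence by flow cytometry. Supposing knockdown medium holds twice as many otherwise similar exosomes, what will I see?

I start with what makes a bead bright. Tim4 binds phosphatidylserine on the exosomes in a calcium-dependent way, and anti-CD9 then labels whatever has been captured. If the exosomes are otherwise similar, each has the same chance of capture and carries about the same amount of CD9. With equal medium volumes and bead numbers, doubling their concentration should roughly double the load per bead. The hour's incubation needn't reach equilibrium, since capturing the same fraction from both samples preserves the ratio.

I do wonder whether fluorescence could stop tracking concentration because the beads fill up or the antibody runs short. To hide a twofold difference, the control medium would already have to bring the assay close to its ceiling. With unconcentrated culture medium, a one-hour capture and antibody in the usual excess, I have no particular reason to expect that. Some compression is possible, but it would shrink the increase without reversing it. Running the knockdown medium at a twofold dilution would show this easily, as it should land near the undiluted control and at about half its own undiluted signal.

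I also consider whether the exosomes could fall off during washing and staining. That would happen in EDTA or calcium-free buffer, but the binding enhancer is there to support this interaction. With the usual enhancer-containing washes, losses should be small and proportionate in both groups.

So I expect you to see clearly higher mean anti-CD9 fluorescence from the knockdown cultures, roughly twice the control value after subtracting the isotype background, or somewhat less if capture begins to level off. The raw ratio will be a little smaller because both readings include background. The isotype beads should be dim and similar in both groups, while the anti-CD9 histogram shifts to the right for the knockdown.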